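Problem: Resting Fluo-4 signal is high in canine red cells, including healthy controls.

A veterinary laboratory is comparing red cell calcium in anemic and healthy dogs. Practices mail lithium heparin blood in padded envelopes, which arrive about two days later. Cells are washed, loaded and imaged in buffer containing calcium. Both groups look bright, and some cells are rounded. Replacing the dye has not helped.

Likely cause: The cells deteriorated in the mail. Unchilled red cells use up glucose, lose ATP and become leaky to calcium, which then enters from the imaging buffer. Switching to warm EDTA will not prevent this.

Remedy: Have practices fill citrate-phosphate-dextrose-adenine (CPDA) tubes to the mark, refrigerate them promptly and ship at 4°C, with padding against freezing. This is the essential change, because cold reduces fuel use and CPDA supplies more. Plain citrate supplies none.

Request a healthy dog's blood in each parcel. Wash and load with glucose and calcium present, and image at a fixed time after any initial calcium surge has leveled off. Check for loss of fragile cells: percent hemolysis = 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin.

Verification: This advice rests on limited human evidence, and laboratories disagree, so test it in dogs. Read anemic and healthy blood fresh and after 24, 48 and 72 chilled hours with occasional shaking. Divide by each dog's fresh value, and allow only delays with drift well below the expected group difference. Otherwise, bring the dogs in.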